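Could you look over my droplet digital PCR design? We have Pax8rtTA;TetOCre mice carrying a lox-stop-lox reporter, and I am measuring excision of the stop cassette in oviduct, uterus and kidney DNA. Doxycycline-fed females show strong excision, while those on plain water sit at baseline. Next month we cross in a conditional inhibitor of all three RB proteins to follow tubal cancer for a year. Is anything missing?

Calling this driver tight would overlook the thymus, whose epithelium recombines without doxycycline even when the oviduct is clean. RB family inactivation there can enlarge the organ until breathing fails. Your panel must cover wherever the mutation could do damage, as well as Pax8 territory.

Collect thymi from both groups, above all the plain-water females. Sort EpCAM-positive epithelial cells before extracting DNA, because thymocytes would swamp the signal, then calculate excised copies over total reporter copies. If you find excision, pilot the cancer genotype on and off doxycycline, checking breathing and thymus weight against Cre-negative littermates.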